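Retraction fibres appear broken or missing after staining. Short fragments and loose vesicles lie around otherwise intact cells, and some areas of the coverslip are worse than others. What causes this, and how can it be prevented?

The likeliest cause is shear during liquid changes, or brief drying, since both tear fibres in patches. Pipette slowly against the wall, avoid vacuum aspiration and rocking, and always leave the surface covered.

Fixation comes next. Skip the PBS prewash and add an equal volume of warm 8% paraformaldehyde to the medium for 15 minutes. Adding 0.1% glutaraldehyde strengthens fibres, at the cost of some autofluorescence. Avoid methanol and detergent where possible.

Mounting can also tear them if the coverslip slides, so use glass-bottom dishes and image in PBS.

To find the damaging step, image one field live with fluorescent WGA, then after fixation and after washing. If fibres are already fragmented live, suspect natural breakdown or uneven coating, and try an earlier time point on freshly coated glass.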